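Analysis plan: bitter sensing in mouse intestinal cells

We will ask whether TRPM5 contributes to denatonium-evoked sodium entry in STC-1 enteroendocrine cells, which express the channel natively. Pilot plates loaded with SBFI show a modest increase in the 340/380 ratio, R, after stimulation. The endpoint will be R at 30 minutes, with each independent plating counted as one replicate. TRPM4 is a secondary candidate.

The customary first move is to add TPPO and expect less signal. However, in HGT-1 cells, 500 μM TPPO itself produces a caffeine-sized rise, masking a dependence on TRPM5. Nicotine depresses their baseline, and 9-phenanthrol overlaps SBFI spectrally.

Our primary test will therefore be separate, qPCR-confirmed knockdown of each channel, alongside mock and non-targeting controls. We will calculate responses as R(denatonium)/R(vehicle) − 1 and inhibition as 1 − response(knockdown)/response(non-targeting). Because TPPO's behavior is known from one line at one dose, we will titrate it alone and use it only where the baseline stays unchanged.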